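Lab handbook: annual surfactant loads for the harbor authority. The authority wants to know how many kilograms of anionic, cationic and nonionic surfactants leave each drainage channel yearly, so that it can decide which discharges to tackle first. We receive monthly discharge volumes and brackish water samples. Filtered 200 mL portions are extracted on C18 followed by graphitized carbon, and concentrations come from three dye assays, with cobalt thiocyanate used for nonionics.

1. Elute the cartridges into different vials, using 8 mL of acetonitrile each, and never pool them. Anionics go mostly to C18 and cationics mostly to carbon. Mixed together, anionics can conceal cationics entirely, making a major source look clean. Cationics also raise nonionic readings, roughly threefold at a fivefold excess.
2. Dry each under nitrogen and redissolve in a measured volume of water, about 4 mL.
3. Run all three assays on each extract, with cartridge blanks, because separation is incomplete and nonionics occur in both.
4. Calculate each class as (C₁V₁ + C₂V₂)/200 mL, where C is blank-corrected extract concentration and V is extract volume. Adding numbers counts both fractions without letting them react.
5. Spike replicate extracts with cationic standard, since poor recovery warns of remaining masking. Flag nonionic values wherever cationics are comparably concentrated.
6. Multiply mg/L by monthly discharge in cubic meters, divide by 1,000 for kilograms, and sum the months.
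7. Report cationic loads as likely underestimates, since extraction can lose over half. Recovery evidence is limited, so measure yours with a mixed standard in salt water.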